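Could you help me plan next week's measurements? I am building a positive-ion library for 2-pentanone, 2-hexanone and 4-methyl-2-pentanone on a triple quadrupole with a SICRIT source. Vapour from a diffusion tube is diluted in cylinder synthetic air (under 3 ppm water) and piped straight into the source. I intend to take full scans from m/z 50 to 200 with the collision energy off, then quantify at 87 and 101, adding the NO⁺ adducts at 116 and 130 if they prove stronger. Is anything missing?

Add water before you calibrate, because those ions may barely appear. In air this dry, the main reagent can be m/z 29, probably N₂H⁺, and proton transfer still dominates over NO⁺ addition. The energy released is the difference in proton affinities, about 830 − 494, or over 300 kJ/mol. That breaks up small ketones almost completely without any collision energy.

First scan a blank from m/z 10. Peaks at 29, 30 and 32 indicate dry chemistry, while 37 and 55 indicate water clusters.

For quantitation, bubble about three quarters of the inlet flow through pure water, wait at least eight minutes and hold the humidity constant. Expect mainly MH⁺ and its hydrate.

Then return to dry air at the same settings, let the reagent ions settle and record a separate library. Compare it with collision-induced dissociation of humid-generated MH⁺, starting near 20 V in argon. Shared fragments, such as 45 for the straight chains, support dissociative protonation. The mechanism is inferred from limited evidence, so this check is worth making.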